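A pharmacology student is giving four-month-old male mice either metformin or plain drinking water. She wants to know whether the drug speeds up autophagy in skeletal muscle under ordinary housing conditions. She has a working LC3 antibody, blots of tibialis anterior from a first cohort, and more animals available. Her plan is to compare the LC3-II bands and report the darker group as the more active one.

**1. What is wrong with the customary comparison of band intensities?**

It measures a pool that depends on both formation and destruction of autophagosomes. Metformin could darken the band by accelerating the first or slowing the second. She needs to restrict clearance with colchicine and measure how much LC3-II builds up.

**2. How should she set up the animals?**

She should first compare colchicine with vehicle in fed wild types that receive no metformin. Colchicine usually raises muscle LC3-II without fasting, but some laboratories see no rise, for unknown reasons. She injects 0.4 mg/kg or vehicle intraperitoneally at 0 and 24 hours and collects the tibialis anterior at 48 hours. The pilot's variance sets her group sizes, since five per group detects only large effects.

If the rise is clear, she runs four fed groups: water and metformin, each with vehicle or colchicine. If it is missing, or she also wants induced flux, she adds matching groups fasted during treatment. She must not increase the dose, because 0.6 mg/kg can kill.

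Fasting requires explicit approval, free water and close monitoring, as 48 hours can cost about a fifth of body weight. She should pilot the shortest fast that gives accumulation.

**3. How does she reach a conclusion?**

She blots the groups together, loading about 100 µg per lane, and normalizes LC3-II to a loading control. For each condition, flux is the colchicine mean minus the vehicle mean. She then tests the metformin-by-colchicine interaction within each diet.

If fed controls accumulate nothing, basal flux is unresolved, and a difference under fasting speaks only to induced flux. She can corroborate an effect with vesicle counts by electron microscopy and check transcription with LC3 mRNA. She should not depend on p62 alone, which can climb in fasted muscle.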